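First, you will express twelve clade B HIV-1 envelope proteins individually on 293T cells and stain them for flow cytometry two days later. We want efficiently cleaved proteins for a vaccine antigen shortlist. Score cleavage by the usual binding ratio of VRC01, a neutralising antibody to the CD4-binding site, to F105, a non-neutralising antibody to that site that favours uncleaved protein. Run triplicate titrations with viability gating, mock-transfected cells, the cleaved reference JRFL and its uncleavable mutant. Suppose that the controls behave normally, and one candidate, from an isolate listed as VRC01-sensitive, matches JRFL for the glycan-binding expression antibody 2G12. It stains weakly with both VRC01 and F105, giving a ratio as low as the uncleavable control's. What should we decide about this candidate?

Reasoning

Weak fluorescence with both antibodies is an odd way for an uncleaved envelope to behave. The uncleavable control should have a low ratio because it binds F105 well. This candidate reaches the same ratio with little F105 binding, so the matching numbers need not reflect the same state of the protein.

Poor surface expression would lower both signals, but 2G12 staining matches JRFL, which makes that unlikely. Dead cells or faulty antibodies are similarly hard to blame given the viability gate and normal controls. However, 2G12 recognises outer-domain glycans and can bind imperfectly folded protein, so it says little about the CD4-binding site.

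Both scoring antibodies depend on that one site. The ratio reports cleavage only if their epitopes are intact and processing governs access to them. A local sequence difference, a shielding glycan or misfolding could suppress both regardless of cleavage. A well-cleaved protein would already bind F105 weakly, so reduced VRC01 binding alone would be enough to produce this pattern. Dividing two signals near the mock background also makes the ratio unstable.

Does the listed VRC01 sensitivity rule that out? It makes complete loss of the epitope less likely, but the expressed clone may differ from the virus tested. Neutralisation also concerns only functional spikes, whereas staining samples every form on the cell surface, and a sensitive listing covers a wide range of potencies. It cannot guarantee strong staining of this construct.

I would record the candidate's cleavage as undetermined and keep it under consideration. I am fairly sure the ratio is uninformative here, although the protein could still prove poorly cleaved. The deciding test is to biotinylate and isolate surface protein, then compare gp160 with gp120 on a reducing immunoblot using polyclonal anti-gp120, alongside JRFL and its uncleavable mutant. If processing resembles JRFL's, it meets the cleavage criterion, with its weak VRC01 binding noted; if gp160 dominates, it comes off the list.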